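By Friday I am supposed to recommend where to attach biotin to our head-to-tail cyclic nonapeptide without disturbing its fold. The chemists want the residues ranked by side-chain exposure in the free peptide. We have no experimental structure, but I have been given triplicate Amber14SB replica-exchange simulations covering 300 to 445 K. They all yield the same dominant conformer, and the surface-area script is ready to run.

My ranking is only as good as that conformer. Triplicates can all be caught behind a barrier requiring neighboring ψ angles to switch at once, leaving the wrong side chains facing outward. Before measuring exposure, I will look for two-way switching and see whether the conformer survives at 300 K with a hotter ladder. I will also vary the sampler (simulated tempering) and force field (Amber96) independently, then cluster equal samples from all four combinations. Artifacts tend to scatter while the native fold reappears, so I will rank residues using the largest pooled cluster.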